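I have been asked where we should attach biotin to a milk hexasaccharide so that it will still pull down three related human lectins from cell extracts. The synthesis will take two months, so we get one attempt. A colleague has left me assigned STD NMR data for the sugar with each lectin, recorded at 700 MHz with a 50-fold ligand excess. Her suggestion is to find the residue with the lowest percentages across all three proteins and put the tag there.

A proton can give an STD signal only if its resonance is still visible, and binding can broaden a resonance into the baseline. The added width in fast exchange is about pΔω²/(πk), with p the bound ligand fraction, Δω the binding shift in rad/s and k the exchange rate. Sugar protons stacked on an aromatic side chain have large shifts, so they can vanish even at our excess. Choosing the lowest percentages could put the biotin on the residue that a lectin needs most.

Before picking a position, I will do the following for each lectin.

1. I will record the sugar alone at the same field and temperature, in the same buffer. Anything already broad gets marked undetermined.
2. I will overlay that on the mixture's off-resonance spectrum and compare the width and height of every assigned signal, including those absent from her tables. I need an unfiltered spectrum too, since relaxation filters suppress broad lines.
3. If nothing broadens selectively to a marked degree, I will calculate (I_off − I_on)/I_off and scale to the strongest proton.
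4. If certain protons broaden severely only with the lectin, I will drop its percentage map. Those protons are probably involved, and their STD is unmeasurable. I will mark surviving protons with clear STD separately and count both groups as likely contacts.
5. I will compare numbers only among lectins that pass, and compare the rest qualitatively.

The tag belongs on a residue that stays sharp and lacks STD with all three proteins. If there is none, I should say so before synthesis starts.

Broadening gives neither distance nor affinity, and exchange would only be my inference. Extra ligand or a competitor should sharpen the affected lines, and a temperature change would test for exchange. If all lines widen equally, I will look at shimming, viscosity and aggregation.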